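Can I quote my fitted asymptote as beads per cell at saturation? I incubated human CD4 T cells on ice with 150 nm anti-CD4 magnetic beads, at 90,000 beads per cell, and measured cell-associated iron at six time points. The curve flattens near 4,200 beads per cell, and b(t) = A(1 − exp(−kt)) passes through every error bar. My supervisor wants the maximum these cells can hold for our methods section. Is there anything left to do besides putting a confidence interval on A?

Yes, find out whether those cells take up more when you replace the suspension with new beads. Their capacity could be two or three times A.

About 95% of your beads are unbound, but that does not mean they are usable. Beads probably differ in how many antibodies they carry and which way those point. Once the good binders are gone, the curve flattens just as neatly as it would for a full surface, and waiting longer is unlikely to help.

Set up tubes to be harvested after one, two, three, four and five rounds. Put a million cells in each, in 100 µL of cold PBS/BSA. Your dose is within the working range of 70,000–200,000 beads per cell, provided you calculated it from your own product's count per microgram. Incubate at 4°C for 30 minutes, mixing gently every 10. Then pellet for 10 minutes at 300 × g, throw away the liquid, resuspend, and dose again from the stock vial. That replacement is the step that matters most.

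After a tube's last round, wash it twice by centrifugation and read its iron against bead standards with cells in them. Quote the level at which extra rounds make no difference. Three is a sensible starting expectation. Take antigen-negative cells through everything too, because background sticking builds up with exposure.

Don't settle the question by geometry. The close-packing formula, 0.91 × 4R²/r², gives about 14,000 for a cell radius of 5 µm and a bead radius of 80 nm, but other defensible inputs change that severalfold.

The evidence is narrow and the explanation unproven, so add one uninterrupted incubation with the same total beads and time. You can also test depletion by giving new cells either spent supernatant or unused beads at equal concentration. If replenishing adds nothing, keep your 4,200. Until then, call it an apparent plateau at 90,000 beads per cell.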